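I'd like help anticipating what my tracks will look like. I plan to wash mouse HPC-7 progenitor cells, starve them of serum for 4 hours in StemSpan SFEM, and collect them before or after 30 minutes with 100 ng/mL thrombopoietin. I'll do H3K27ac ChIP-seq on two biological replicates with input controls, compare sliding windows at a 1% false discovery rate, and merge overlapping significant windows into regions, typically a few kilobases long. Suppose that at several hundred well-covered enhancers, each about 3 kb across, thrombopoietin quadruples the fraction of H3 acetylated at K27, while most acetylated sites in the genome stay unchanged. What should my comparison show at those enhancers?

Let's write the signal as the amount of H3 on the DNA, times the fraction acetylated, plus background. We have quadrupled the second term, so could the first cancel it? Activated enhancers can lose nucleosomes, but usually over a few hundred bases where factors bind. To erase our gain, we would need to lose three quarters of the H3 across the whole 3 kb. Even losing two of roughly fifteen nucleosomes leaves about a 3.5-fold rise, so occupancy should affect the shape more than the conclusion.

Could normalisation absorb the gain? It would if acetylation rose everywhere, but most of our sites are unchanged and anchor the scaling. Several hundred enhancers among many thousands should shift library composition only modestly.

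We should therefore see clearly taller H3K27ac signal after thrombopoietin, approaching fourfold, or a log2 change near 2, somewhat compressed by background and any nucleosome loss. With good coverage and concordant replicates, most of these enhancers should pass the 1% false discovery rate, and their windows should merge into gained regions a few kilobases long. Some will have a central dip between acetylated flanks, while most other peaks stay level.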